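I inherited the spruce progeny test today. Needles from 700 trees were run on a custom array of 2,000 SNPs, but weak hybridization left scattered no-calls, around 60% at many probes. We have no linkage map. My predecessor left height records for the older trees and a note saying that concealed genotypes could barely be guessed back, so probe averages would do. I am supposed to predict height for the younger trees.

That note answers a question about single genotypes, but my job is predicting height. Weak kinship signals might accumulate over thousands of probes even when median recovery R² is almost zero. Heavy missingness both depresses that score and leaves the most room to beat averages.

I'll build a second matrix by regressing each probe on the others with random forests, using every tree and no heights. Both matrices get the same repeated cross-validation splits, and better height prediction wins. Array failures may be nonrandom, where evidence is thin, so I won't assume the winner.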